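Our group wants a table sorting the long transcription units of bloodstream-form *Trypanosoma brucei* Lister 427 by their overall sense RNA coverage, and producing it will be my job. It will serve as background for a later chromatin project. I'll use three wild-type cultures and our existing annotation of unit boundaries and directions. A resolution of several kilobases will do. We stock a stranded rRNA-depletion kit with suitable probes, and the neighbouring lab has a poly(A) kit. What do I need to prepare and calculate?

My first thought is whether I need to borrow that second kit. I would if I were comparing antisense RNA between strains. In bloodstream-form Lister 427, losing the DNA base J creates antisense peaks near termination sites that only poly(A) libraries detect. Losing histone variant H4v nearly doubles antisense along whole units, which only depleted libraries detect.

But my table contains only broad sense coverage from wild-type cells, and on that measure the two preparations agree in this strain and stage. A second set would double the library work to give me the same picture. That leaves an ordinary workflow.

1. I'll harvest the three cultures at similar densities, extract total RNA, and treat it with DNase so that genomic DNA doesn't add to the coverage.
2. I'll make one stranded rRNA-depleted library per culture and sequence them together.
3. I'll align the reads to the Lister 427 assembly that matches our annotation, set aside leftover rRNA reads, and treat reads from repeats the same way in every sample.
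4. I'll count each strand in 5 kb windows, moving 1 kb at a time. The strand matching the direction of each unit gives its sense count.
5. To allow for sequencing depth, I'll multiply each count by one million and divide by that library's mapped reads.
6. For each culture, I'll take the median of the windows lying wholly within a unit, so that one very abundant transcript doesn't dominate.
7. I'll average the three medians, record their range, and sort the units by that average.

The column heading will be "steady-state sense RNA coverage", since these libraries measure how much RNA is present. Everything I need is already on our shelf, so I'll book a run for three depleted libraries.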